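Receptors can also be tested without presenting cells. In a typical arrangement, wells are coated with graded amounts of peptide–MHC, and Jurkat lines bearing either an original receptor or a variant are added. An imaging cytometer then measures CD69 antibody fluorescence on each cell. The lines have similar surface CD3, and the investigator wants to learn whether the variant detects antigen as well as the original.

Such plates are customarily read the next morning, when CD69 may have plateaued and the weaker receptor caught up. A roughly tenfold sensitivity difference can then vanish at a dose that separated the lines earlier. Instead, stop and stain at about 4 hours, anti-CD3 controls included, and compare the coating doses that give equal CD69 intensity. Because this timing is only lightly tested, sample at 2, 4, 6 and 20 hours first, and use a point where the stronger response is detectable but still growing.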